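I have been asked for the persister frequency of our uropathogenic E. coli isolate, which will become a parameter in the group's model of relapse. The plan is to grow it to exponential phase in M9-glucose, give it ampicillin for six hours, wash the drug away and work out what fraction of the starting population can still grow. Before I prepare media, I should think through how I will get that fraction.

The numerator is what matters most. My habit would be to spread the washed cells on LB agar, but in at least one uropathogenic strain treated this way, that finds only about one survivor in fifty. Recovery in liquid M9 finds far more, and watching cells regrow under the microscope supports the liquid count. The loss comes largely during recovery, after the drug is gone, so good plating of untreated cells would tell me nothing about it. If our isolate behaves likewise, I would hand the modellers a frequency nearly two logs too low.

I need a most probable number (MPN) count:

1. I will sample just before adding ampicillin and at six hours, washing both samples in drug-free M9-glucose and noting any change in volume.
2. I will fill 48-well plates with 450 µL of that medium per well. For each sample I will run three tenfold series, adding 50 µL of cells to the first well, mixing and carrying 50 µL onward, far enough that the last wells should receive no cells.
3. I will guard against evaporation and incubate for several hours of lag plus about 28 doublings. With an hour per doubling, my first estimate would be a day and a half.
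4. I will score the turbid wells at each dilution, consult a three-tube MPN table and correct for dilution and volume.
5. I will divide the treated MPN per mL by the starting MPN per mL.

Three series leave about fivefold uncertainty in a count. The modellers need to know that, but it is much smaller than the bias I am avoiding. If I can borrow a microfluidic device, I will also image regrowth after washout, remembering that treatment on a chip differs from treatment in a flask.

The model will get an MPN-based frequency from independent cultures, with its uncertainty attached.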